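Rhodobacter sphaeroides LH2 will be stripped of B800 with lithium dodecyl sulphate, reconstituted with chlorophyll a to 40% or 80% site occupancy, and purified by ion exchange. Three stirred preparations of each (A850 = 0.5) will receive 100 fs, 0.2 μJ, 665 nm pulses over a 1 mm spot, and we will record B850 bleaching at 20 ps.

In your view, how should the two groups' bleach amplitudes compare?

Chlorophyll a in the B800 sites absorbs near 670 nm and passes energy to B850 within several picoseconds, so transfer is largely complete by 20 ps. With nine sites per ring, the groups average 3.6 and 7.2 donors. The pulse delivers roughly 10¹⁴ photons per cm², exciting about 2% of the chlorophylls, or 0.1–0.2 per ring, so saturation and annihilation are minor.

Could direct excitation of B850 account for the bleach? It would need to absorb comparably to the chlorophyll, but 665 nm lies in the trough between its Qx and Qy bands. Taking rough extinction coefficients of 2 mM⁻¹ cm⁻¹ for bacteriochlorophyll and 70 for chlorophyll, all eighteen B850 pigments absorb about as much as half of one chlorophyll. That small contribution is the same in both groups at matched A850, and only trims the ratio from 2 to about 1.9.

Bleaching will therefore track chlorophyll content, and the 80% preparations should show nearly twice the amplitude of the 40% preparations.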